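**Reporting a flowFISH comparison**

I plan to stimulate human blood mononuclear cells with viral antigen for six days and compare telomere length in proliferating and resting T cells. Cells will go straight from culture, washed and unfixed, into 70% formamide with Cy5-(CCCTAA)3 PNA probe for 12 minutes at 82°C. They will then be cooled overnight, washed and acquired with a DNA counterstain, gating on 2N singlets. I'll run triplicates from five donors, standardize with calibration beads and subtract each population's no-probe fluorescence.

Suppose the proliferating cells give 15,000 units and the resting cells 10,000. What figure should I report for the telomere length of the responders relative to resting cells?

The arithmetic gives 1.5, but that is a length ratio only if both populations bind probe solely at telomeric DNA, and equally well. Gating on 2N singlets equalizes telomere number, beads standardize the instrument, and the no-probe tubes remove autofluorescence. None of these corrects for probe bound elsewhere.

That matters because the protocol has no RNase step. Activated blasts contain several times more RNA and protein than resting lymphocytes. The C-rich probe is complementary to the UUAGGG repeats of telomeric RNA, and a dye-labelled PNA can also stick nonspecifically in these larger cells. Hot formamide cannot be relied on to remove either source, and the bias would recur in every donor.

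Could the difference nevertheless be real? For resting telomeres of roughly 7 kb, it would mean an extra 3.5 kb. Telomerase induced by activation mostly offsets division losses, and a gain that large in six days is implausible. Selection of unusually long-telomere cells is also unlikely, since recall responders are memory cells, whose telomeres tend to be shorter than those of naive cells. Extra probe binding is the likelier explanation for most of the excess.

No relative telomere length should be reported from these values, only a 1.5-fold probe signal. The true length is probably similar to or somewhat below that of resting cells. The measurement should be repeated with fixation, permeabilization and RNase treatment before hybridization, alongside untreated aliquots and an unrelated Cy5-PNA control. Any remaining excess needs confirmation by Southern blot of DNA from sorted populations.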